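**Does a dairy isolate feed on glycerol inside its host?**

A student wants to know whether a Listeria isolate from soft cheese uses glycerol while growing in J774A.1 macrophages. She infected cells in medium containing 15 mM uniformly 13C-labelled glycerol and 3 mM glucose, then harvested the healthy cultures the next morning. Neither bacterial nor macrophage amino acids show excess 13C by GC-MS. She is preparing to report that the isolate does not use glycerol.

As little as 2.5 mM glucose can prevent glycerol from labelling either these macrophages or their bacteria, however healthy the culture. Her result is therefore uninformative.

She should grow the cells with glucose, wash at infection, and switch to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine, running a reference wild type alongside. Harvesting after about six hours limits harm from glucose withdrawal. Bacterial enrichment clearly above host enrichment then suggests direct use. The interference is thinly documented, but a parallel flask with glucose will check it.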